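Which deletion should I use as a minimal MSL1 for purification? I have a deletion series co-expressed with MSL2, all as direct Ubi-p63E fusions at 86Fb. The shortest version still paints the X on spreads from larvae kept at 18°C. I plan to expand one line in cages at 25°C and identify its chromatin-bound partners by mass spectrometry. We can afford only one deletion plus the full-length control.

Repeat the spreads at 25°C, and pick the shortest construct that still localizes there as well as a full-length control of equal copy number.

Your screen may have flattered the deletions. Unlike typical GAL4/UAS expression, Ubi-p63E expression can yield more protein at 18°C, as it does for MSL1 with MSL2 at 86Fb. A weakened fragment could coat the X when abundant and then bind poorly in your warmer cages. Co-expressing its partner is no safeguard, because both may rise together.

Support for this comes from a single genotype and the magnitude is unsettled, so check your finalist. Raise independent cultures at each temperature and blot the sex, stage and tissue you screened, plus those you will harvest. Probe both proteins, include wild-type males, and read the bands against twofold dilutions. Compute R as signal over loading control at 18°C, divided by the same quantity at 25°C. A confidence interval for log R wholly above zero indicates that you screened at a higher dose than your cages will supply.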